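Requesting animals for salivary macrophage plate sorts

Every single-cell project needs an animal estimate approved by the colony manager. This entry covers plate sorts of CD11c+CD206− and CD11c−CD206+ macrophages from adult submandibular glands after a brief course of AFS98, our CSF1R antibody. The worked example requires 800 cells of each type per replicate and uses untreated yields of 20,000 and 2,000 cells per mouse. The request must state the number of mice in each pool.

Mark the request as provisional until step 4 is complete, because the pilot can change it severalfold.

1. Record an untreated sorted yield for each subset at the intended age. CD206+ cells go from a majority in newborns to a minority in adults, and they look scarcer by flow than in sections.

2. Enter a retained fraction of 0.05–0.2 for both, purely as a planning assumption. CD11c+ cells are strongly depleted, but evidence on CD206+ cells conflicts between labs. They may largely persist after 0.25 mg intravenously each day for three days, or decline markedly after consecutive intraperitoneal doses of 2, 0.5 and 0.5 mg. Whether dose, route, sex, timing or gating is responsible remains untested, so counting on survival risks half-empty plates.

3. Work out each subset's pool as required cells × safety factor ÷ (baseline × retained fraction), round up and keep the larger value, because both plates must be filled. At 0.05, the example yields 1,000 CD11c+ and 100 CD206+ cells per mouse. With a safety factor of 1.5, these require two and twelve mice, so enter twelve.

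4. Treat a few mice with the actual regimen and a few with isotype, then recalculate using each subset's ratio of treated to control cells per gland. Mutant phenotypes cannot replace this step: both subsets need CSF1R to develop, yet established cells can respond unequally. Totals hide the minority subset, and percentages can make survival look like expansion. If CD206+ retention were 0.8 with CD11c+ retention still at 0.05, the pool would shrink to two, now limited by CD11c+ cells.

5. Attach images of sections stained for IBA1 with CD163 or CD206. These separate true loss from failed extraction and are required before any claim that one subset was spared.

6. State the age, tissue and schedule on the final request, because the measured fractions apply only to those conditions.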